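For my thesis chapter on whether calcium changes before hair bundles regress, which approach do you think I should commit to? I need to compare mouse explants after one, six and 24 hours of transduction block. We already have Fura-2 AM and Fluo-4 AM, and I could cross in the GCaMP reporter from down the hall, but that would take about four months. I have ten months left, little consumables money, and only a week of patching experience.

Commit to Fura-2 AM. Its ratio lets you compare separate explants despite uneven loading, which Fluo-4 and GCaMP intensity don't, and it needs no patching.

1. Confirm you have 340/380 nm excitation, then spend two weeks checking that hair cell signals are separable from supporting cells. Measure the basal half of each cell, since organelles beneath the cuticular plate can trap AM dye and mask a decrease. Check your prep for apical puncta that ignore acute block.

2. Load sister explants at each endpoint, using 2 to 5 µM with Pluronic for 30 minutes at room temperature, then wash for 20 minutes. Keep the blocker present throughout, and check whether it fluoresces under UV.

3. Include time-matched littermate controls, and count animals as replicates.

4. Fix and phalloidin-stain the same explants to compare timing.

Fura-2 will mainly report cell body calcium. I'd start the cross only if the pilot fails or you need bundle measurements, which suit membrane-targeted GCaMP. Fluo-4 is best kept for acute responses.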